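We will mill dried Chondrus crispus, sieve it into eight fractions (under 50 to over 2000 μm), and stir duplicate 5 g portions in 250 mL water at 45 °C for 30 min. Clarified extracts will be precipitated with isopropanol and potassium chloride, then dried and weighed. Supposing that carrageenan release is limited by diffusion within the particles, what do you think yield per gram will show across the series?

The mill and sieves do more than set size, because they can also sort material by how it breaks. Salt, grit and brittle outer tissue may collect in the fines, leaving tougher tissue in the coarse fractions. But carrageenan makes up roughly half the dry weight of Chondrus and runs throughout the thallus. I would expect sorting to shift its content modestly, whereas cancelling a strong diffusion effect would take something like a severalfold depletion in the fines.

The water also swells the particles and dissolves their own salts. Fine powder can form gummy lumps, and native potassium can keep some kappa-rich material gelled at 45 °C. However, stirring at 2% solids should disperse powder that is added gradually, and the salt load will be broadly similar across fractions. Incomplete dissolution should therefore mainly lower the maximum yield. Your added potassium chloride arrives after clarification, so it cannot hinder release.

Finally, isopropanol can bring down salt, protein and any fine debris that survives clarification, all of which you would weigh as product. That could somewhat inflate the yield from the fines, but with well-clarified extracts and alcohol-washed precipitates it should be small beside the size effect.

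For scale, a rough diffusion coefficient of 10⁻¹² to 10⁻¹¹ m²/s gives a penetration distance of about 40 to 130 μm in 30 minutes. That reaches through the smallest particles but only into the outer layer of the largest. I therefore expect yield per gram to rise as particle size falls, levelling off among the finest fractions as they give up most of what is soluble at 45 °C. The coarsest fractions should yield least, and may differ little from each other because they are flakes whose diffusion distance is set by frond thickness.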